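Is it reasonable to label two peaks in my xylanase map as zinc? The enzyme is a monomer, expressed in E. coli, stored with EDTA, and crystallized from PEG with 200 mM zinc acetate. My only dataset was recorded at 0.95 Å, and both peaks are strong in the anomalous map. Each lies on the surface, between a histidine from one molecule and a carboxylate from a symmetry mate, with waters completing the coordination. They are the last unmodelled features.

Yes, model them as zinc. The time to doubt the added metal is when a recombinant protein has an enclosed site that could have been filled in the cell, as in M17 aminopeptidases. Manganese can stay in such a pocket despite EDTA and give a convincing anomalous peak near 1 Å. Telling it from zinc then takes fluorescence and a pair of wavelengths spanning the zinc edge.

Your ions bridge symmetry mates of a monomeric protein. Those sites did not exist until the lattice formed in 200 mM zinc, and a lone exposed histidine or carboxylate could not have held a host metal through purification. Zinc commonly makes crystal contacts of this kind.

Add both ions and set distance restraints of about 2.0–2.1 Å, remembering the bonds to the neighbouring molecule. Refine their occupancies individually, as surface sites are often only partly filled. Check that the B-factors are comparable to those of the ligands and that the difference density clears. Report them as lattice ions from the crystallization solution.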